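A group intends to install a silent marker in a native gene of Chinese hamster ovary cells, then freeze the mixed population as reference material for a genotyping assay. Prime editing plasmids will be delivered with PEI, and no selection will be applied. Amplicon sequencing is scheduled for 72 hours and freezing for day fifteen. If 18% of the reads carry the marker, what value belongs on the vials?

Sequencing estimates the edited share of alleles, p. Edited alleles occur only in descendants of transfected cells, while unedited alleles also occur in bystanders. If the two allele pools expand by factors g and h, with no further editing, then

final odds = [p / (1 − p)] × (g / h).

Any temporary setback to transfected cells can therefore dilute even a permanent, harmless edit.

In unselected HEK293 reporter cells, the prime-edited fraction does fall considerably after 72 hours, particularly with PEI. The size of any fall at a native hamster gene isn't established, so g = h cannot be assumed.

Sequence replicate cultures at 72 hours and on day fifteen. A decline outside replicate variation means that 18% overstates the stock. In that event, try FuGENE 6, TransIT-LT1 or Lipofectamine LTX, which lessen the loss in HEK293, and repeat the comparison. Another route used in human cells is an integrated, selectable editor under CAG rather than CMV, with expression checked before any guide redesign.

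Label the vials with the value measured at freezing.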